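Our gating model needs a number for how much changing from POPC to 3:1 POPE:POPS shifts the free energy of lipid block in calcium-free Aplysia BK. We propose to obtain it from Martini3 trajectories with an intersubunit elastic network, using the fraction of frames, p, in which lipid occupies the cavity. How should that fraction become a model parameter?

Ordinarily one takes ΔG = −RT ln[p/(1 − p)], but these trajectories sample a wet pore, whereas the atomistic pore usually dewets. With dry fraction f,

p = (1 − f)p(wet) + f p(dry).

Standard solvation gives f ≈ 0, losing the second term. Estimate p(dry) in each membrane through matched runs with cavity water removed and repelled. Entry then climbs sharply and the membrane difference nearly disappears. This step assumes that forced drying mimics natural dewetting, although it may conceal lipid preferences. Since these runs cannot supply f, give the model separate wet and dry shifts, each calculated as ΔG(mixture) − ΔG(POPC).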